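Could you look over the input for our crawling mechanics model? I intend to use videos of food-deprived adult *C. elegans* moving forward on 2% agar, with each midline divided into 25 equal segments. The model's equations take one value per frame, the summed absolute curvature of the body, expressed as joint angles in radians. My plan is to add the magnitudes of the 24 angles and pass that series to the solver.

Your equations are written in terms of summed absolute curvature, which makes total bending the very quantity you need. Separating undulation from turning matters when you are asking whether posture responds to something, since in hungry, forward-crawling worms they can shift oppositely under an almost steady total, as around DVA calcium peaks. Your model receives the same input however the bending divides between them.

Check that the midlines are reliable, especially in coiled frames. Then add the 24 absolute angles in each frame and send the series to the solver as planned.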